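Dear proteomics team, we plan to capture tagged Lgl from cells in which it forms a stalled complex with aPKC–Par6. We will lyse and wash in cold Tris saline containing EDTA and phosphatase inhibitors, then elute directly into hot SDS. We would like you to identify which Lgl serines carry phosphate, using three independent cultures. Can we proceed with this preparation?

The usual concern would be dephosphorylation during handling, which your cold buffers and inhibitors already address. A subtler one is that purification can remove weakly attached material along with the contaminants. Harvesting heart explant cultures with protease, for instance, probably removes the dish's attachment coating along with the cells.

Your washes may well take ADP out of the kinase. In a release assay, that probably lets added ATP bypass regulated exchange, making regulators look needless unless the beads are first reloaded with ADP and magnesium. However, that error requires a subsequent reaction, and you will denature the sample without running one. The phosphates you want are covalently attached to Lgl, which you capture by its own tag whatever the kinase's pocket holds.

Please proceed as written, with no added ADP. Send us the three eluates, and we will digest them and map the sites.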